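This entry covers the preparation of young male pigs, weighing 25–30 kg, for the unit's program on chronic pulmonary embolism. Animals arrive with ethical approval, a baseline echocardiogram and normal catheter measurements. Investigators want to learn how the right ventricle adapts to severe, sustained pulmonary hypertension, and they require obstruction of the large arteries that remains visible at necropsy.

1. Cut 30 sterile size 0 silk strands to **15 cm**. Length matters most, because long strands plug large arteries durably, whereas clot lyses and beads with short snippets give only mild hypertension. No additives are needed.
2. Anesthetize and ventilate on room air at normocapnia, so vascular tone does not skew readings.
3. Fit a long 6 Fr sheath with a Y-connector and thin catheter to watch pressure during delivery.
4. Flush strands individually and forcefully from a 10 mL saline syringe, allowing titration. Most sessions take 15–30.
5. Embolize left, right, then left, a week apart. Inject beyond the right cranial branch to preserve an outlet for flow.
6. Stop above mean pulmonary pressures of 40, 45 and 50 mmHg respectively. Stop earlier if output falls, mean systemic pressure drops below 60 mmHg or occlusion is complete. Fatal right ventricular failure remains possible.
7. Recatheterize after four more weeks, expecting roughly 50 mmHg. Confirm proximal plugs by angiography and necropsy, since experience with this preparation is limited.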